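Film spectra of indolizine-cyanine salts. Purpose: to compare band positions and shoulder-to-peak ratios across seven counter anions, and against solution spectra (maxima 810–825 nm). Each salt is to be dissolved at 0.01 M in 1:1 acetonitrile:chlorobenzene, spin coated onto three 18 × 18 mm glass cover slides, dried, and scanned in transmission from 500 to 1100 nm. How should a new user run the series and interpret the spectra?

Packing in a film can shift and broaden the dye band, and the counter anion influences that packing, so preparation must be consistent. The glass could add features only if it absorbed appreciably in this range. Cover glass is essentially transparent from 500 to 1100 nm, and its reflection adds a nearly flat offset of roughly 0.04 absorbance units, which a clean-slide baseline removes.

Coat all slides with the same volume, spin settings and drying time. Record the baseline with a clean slide, then scan the three films of each salt. Report the mean and spread of the band maximum and baseline-corrected shoulder-to-peak ratio, and overlay peak-normalised film and solution spectra.

Read the bands as belonging to the dye. Broadening and a modest red shift from 810–825 nm are ordinary solid-state effects. A stronger short-wavelength shoulder or blue-shifted maximum suggests H-type aggregation, while a narrow, red-shifted band suggests J-type packing. Differences between salts that exceed the slide-to-slide spread indicate an effect of the counter anion.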